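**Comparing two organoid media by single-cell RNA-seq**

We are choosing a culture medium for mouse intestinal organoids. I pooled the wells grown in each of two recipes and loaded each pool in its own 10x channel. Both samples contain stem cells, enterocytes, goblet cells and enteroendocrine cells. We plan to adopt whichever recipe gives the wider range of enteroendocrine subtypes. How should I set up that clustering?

Hold off on extracting the enteroendocrine cells. If you recluster them with only the customary mitochondrial, ribosomal, sex and dissociation exclusions, a library artifact could be counted as an extra subtype. In mouse droplet data, Cmss1 and Cdk8 sometimes run high in every lineage from one channel, and nothing about their names warns you. Put them on your exclusion list with Gm42418 and Malat1, checking your annotation's symbols.

Then make a table with genes as rows, your four lineages as columns, and between-library log2 fold changes as entries. Pick out rows where all entries share a sign and exceed 1 in magnitude. Add scattered, unrelated genes to the list, but spare coherent responses, such as a set of Wnt targets, because a medium really can affect every cell.

Remove the listed genes from the variable features only, then scale, run PCA and cluster. The evidence is observational and may not carry over to your organoids, so compare against an unfiltered run. Count subtypes that persist with credible markers, and confirm your choice with replicate libraries.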